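A hurried reader takes a vector PCR band from Bacillus subtilis WB800N as proof that a plasmid has gone in. But this production strain already carries vector remnants in its chromosome, and can give the band unaided.

Similarly, a nearly empty heme sensor suggests that a yeast strain is deficient, until one learns that the customary baseline comes from a mutant with raised free heme. In each case, the standard stock supplies signal for reasons of its own.

**Worked case**

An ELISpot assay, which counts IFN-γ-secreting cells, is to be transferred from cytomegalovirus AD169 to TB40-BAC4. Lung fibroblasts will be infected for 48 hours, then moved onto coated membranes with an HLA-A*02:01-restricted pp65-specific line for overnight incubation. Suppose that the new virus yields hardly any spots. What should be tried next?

The expected count was learned from one stock, and so includes whatever that stock adds. AD169's plentiful pp65 corresponds to the resident DNA and the surplus heme, and probably permits presentation despite the evasion protein US11. Without it, responsive T cells may be badly undercounted. Unlike the Bacillus band, however, this advantage will not show in an untreated control, because it arrives with the virus.

When released IFN-γ is measured, TB40-BAC4 can give only background with such T cells added at 48 hours, notwithstanding IFN-γ pretreatment and the loss of US2, US3 and US6. Laboratories report differing outcomes, and ELISpot needs its own check.

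Verify infection by IE-1 staining, and plate uninfected, peptide-loaded and AD169-infected targets alongside. Express counts as (infected − uninfected)/(peptide-loaded − uninfected). If only TB40-BAC4 is near zero, test earlier T cell addition, then dose, then other effectors, keeping one virus stock throughout.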